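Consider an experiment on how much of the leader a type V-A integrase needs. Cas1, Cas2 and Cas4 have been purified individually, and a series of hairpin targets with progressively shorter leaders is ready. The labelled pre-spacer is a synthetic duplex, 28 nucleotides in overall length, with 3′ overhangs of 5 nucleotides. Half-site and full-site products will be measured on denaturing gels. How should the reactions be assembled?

Mix Cas1, Cas2, pre-spacer and target in a single incubation, and leave Cas4 out. Use 1 µM Cas1, 5–10 µM Cas2, about 10 nM pre-spacer and 150 nM hairpin. A suitable buffer is 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. After 30 minutes at 30 °C, stop with EDTA and proteinase K and run the gel.

Order of addition becomes important when long overhangs must be shortened by separately purified type V-A Cas4. Cas1 can block that nuclease, so such substrates need a period with micromolar Cas4 alone. This duplex, however, already lies within the preferred range of 27–29 nucleotides with overhangs of 4–6. Nothing needs cutting, and exposure to free Cas4 could only put a good substrate at risk.

Include the full-length leader as a positive control and a reaction without Cas1 as a negative control. Hold Cas2 constant across the series, since its excess favours full-site integration, and compare product fractions between targets.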